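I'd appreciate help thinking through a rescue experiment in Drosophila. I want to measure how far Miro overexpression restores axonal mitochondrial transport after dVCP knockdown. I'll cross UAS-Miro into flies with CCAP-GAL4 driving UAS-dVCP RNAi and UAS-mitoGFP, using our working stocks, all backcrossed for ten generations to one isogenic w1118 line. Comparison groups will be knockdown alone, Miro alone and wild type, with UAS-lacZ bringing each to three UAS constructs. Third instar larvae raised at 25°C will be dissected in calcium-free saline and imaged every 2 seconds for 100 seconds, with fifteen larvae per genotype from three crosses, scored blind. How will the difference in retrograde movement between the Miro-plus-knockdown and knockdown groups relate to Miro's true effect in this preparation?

A GAL4 rescue cross brings in both a transgene and the chromosomes carrying it, so an apparent rescue can come from background modifiers or from GAL4 being shared among more UAS sites. Ten backcrosses to one isogenic line leave roughly 0.1% of the unlinked original background, and a strong modifier tightly linked to UAS-Miro is a remote possibility. UAS-lacZ equalizes the demand on GAL4, so knockdown should be comparable in both groups.

The difference in retrograde movement should therefore be a fair estimate of Miro's true effect in this preparation, within sampling error. Treat larvae as the replicates, and express the difference as a fraction of the gap between knockdown and wild type to show how complete the rescue is.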